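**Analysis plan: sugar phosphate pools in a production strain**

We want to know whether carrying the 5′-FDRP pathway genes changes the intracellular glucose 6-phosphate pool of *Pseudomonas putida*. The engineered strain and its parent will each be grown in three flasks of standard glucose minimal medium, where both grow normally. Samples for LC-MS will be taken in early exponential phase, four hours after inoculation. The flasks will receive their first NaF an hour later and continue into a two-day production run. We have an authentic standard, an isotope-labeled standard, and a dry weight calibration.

Extract the cells and report glucose 6-phosphate per milligram of dry weight in the usual way. Cell extracts can mislead after a day or two in fluoride, when membranes may be damaged despite normal growth and a charged product such as 5′-FDRP can lie mainly in the medium. These samples are taken before the cells meet any fluoride, and the question concerns the pool inside young, growing cells. Fluoride damage cannot affect them, so no salt controls or membrane staining are needed.

1. Record the optical density of each flask at sampling, and harvest both strains at similar densities so that growth stage does not confound the comparison.
2. Collect a known culture volume by rapid filtration. Transfer the filter immediately into cold extraction solvent, because sugar phosphates turn over within seconds. Keep the handling time the same for every flask.
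3. Include a fixed amount of the labeled standard in the solvent to correct for later losses and ion suppression. Process an unused filter as a blank.
4. Clear the extracts by centrifugation, keep them cold, and inject them in random order. Confirm that the chromatography separates glucose 6-phosphate from other hexose phosphates, which have the same mass.
5. Convert each ratio of unlabeled to labeled peak area into an amount, using a calibration curve that spans the samples. Flag any value below the quantification limit.
6. Calculate the sampled biomass as optical density times filtered volume times the dry weight conversion factor. Divide the metabolite amount by this biomass.
7. Treat each flask as one replicate. Show all values, and report the difference between strain means with a 95% confidence interval. With three flasks per strain, a small difference may remain unresolved.

The conclusion will describe the intracellular pool during early growth, before production begins.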